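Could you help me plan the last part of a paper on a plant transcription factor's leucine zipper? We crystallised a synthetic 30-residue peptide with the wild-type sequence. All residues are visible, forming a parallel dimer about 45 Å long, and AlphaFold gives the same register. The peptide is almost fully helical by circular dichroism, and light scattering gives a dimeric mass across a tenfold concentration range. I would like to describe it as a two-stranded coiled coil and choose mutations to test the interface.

Go ahead with that description. Agreement among a crystal, a prediction and a mass can mislead when each chain is long enough to turn back on itself, because two hairpins can make a compact four-helix dimer of unchanged mass. Such constructs need their length and thickness measured by solution X-ray scattering.

Your peptide has only 30 residues, or about four heptads. After allowing for a turn, each arm would have fewer than two heptads, which is too little to make that bundle a realistic competitor for an ordinary zipper. You can follow the usual plan.

1. Present the structure with its core packing, and report the r.m.s.d. to the prediction.
2. Show the mass at each concentration alongside the circular dichroism spectrum.
3. Replace one or two central core leucines individually with alanine, and change an exposed position as a control.
4. Compare masses and thermal melts at matched peptide concentrations. Core changes should destabilise the dimer more than the surface change does.

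Keep your conclusion to the isolated zipper, since you have not examined the complete transcription factor.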